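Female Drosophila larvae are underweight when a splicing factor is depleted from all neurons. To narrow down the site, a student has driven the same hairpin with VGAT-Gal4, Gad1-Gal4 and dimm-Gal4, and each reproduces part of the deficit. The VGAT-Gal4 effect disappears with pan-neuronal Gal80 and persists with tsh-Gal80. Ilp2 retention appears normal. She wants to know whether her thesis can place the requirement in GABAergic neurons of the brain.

Test the insulin-producing cells (IPCs) directly, and subtract them from every driver that labels them, before naming a neuronal class. The reasoning follows from how a weight change arises.

A driver causes knockdown throughout its pattern, and the balance reports only the combined outcome. Common VGAT-Gal4 and Gad1-Gal4 lines have different larval patterns, each only partly GABA-positive. VGAT-Gal4 and dimm-Gal4 include the IPCs, seven growth-regulating neurons per hemisphere, while Gad1-Gal4 does not. If contributions roughly add, the VGAT-Gal4 deficit is I + R, where I comes from IPCs and R from its remaining cells. The Gad1-Gal4 deficit, G, can match this even when R is zero.

Her controls cannot separate these terms. IPCs are brain neurons, so pan-neuronal Gal80 should remove I and tsh-Gal80 should leave it. Normal Ilp2 retention does not make I zero either, because IPCs appear able to influence size independently of insulin-like peptides.

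First, establish which terms apply by staining each driver's reporter pattern for Ilp2 and GABA, including the stage when weights begin to separate.

Second, estimate I using Ilp2-Gal4 alongside the broad drivers, weighing the sexes separately. Its weak nerve cord expression makes this estimate provisional.

Third, isolate R by combining driver, hairpin, Ilp2-LexA and LexAop-Gal80, and do likewise for dimm-Gal4. Measure deficits against matched controls with and without subtraction. A vanished deficit implicates IPCs, a reduced one suggests several sites, and an unchanged one points elsewhere.

Fourth, verify restored protein or reporter loss in IPCs. Protection can fall short in about a fifth of larvae, making leftover I resemble R. Subtraction is established with Ilp2-Gal4, so its extension to broader drivers needs this check.

Fifth, if I and G are both partial, combine Ilp2-Gal4 with Gad1-Gal4. A larger deficit approaching the pan-neuronal one supports additivity.

Finally, G itself may come from GABA-negative cells. She should write "required in Gad1-Gal4-expressing cells" until an intersection validated by GABA staining identifies the responsible subset.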